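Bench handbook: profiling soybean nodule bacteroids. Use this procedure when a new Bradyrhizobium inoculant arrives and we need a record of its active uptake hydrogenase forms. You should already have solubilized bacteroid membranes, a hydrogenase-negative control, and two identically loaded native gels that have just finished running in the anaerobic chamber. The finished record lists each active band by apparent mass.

1. Seal one gel in anoxic buffer with 1 mM benzyl viologen, because air reoxidizes the dye.
2. Flush with 100% H2 at the vented station and maintain it throughout. Chamber gas supplies about thirtyfold less hydrogen and can hide even a principal form.
3. Photograph unopened until no more bands emerge, so that slow forms enter the record.
4. Stain the second gel in chamber gas with identical dye and timing, for comparison only. The evidence comes from another hydrogenase, so this checks whether ours behaves similarly.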